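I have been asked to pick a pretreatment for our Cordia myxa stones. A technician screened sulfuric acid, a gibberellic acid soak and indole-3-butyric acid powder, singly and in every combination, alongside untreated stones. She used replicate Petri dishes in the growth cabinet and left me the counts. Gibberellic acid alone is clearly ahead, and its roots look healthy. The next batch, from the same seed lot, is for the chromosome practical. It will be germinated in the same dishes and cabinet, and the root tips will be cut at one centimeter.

Before I accept the leader, I should ask whether anything changes between the screen and the real job. With a stony endocarp, a dish ranking can reverse once the seed goes into watered soil. The suggested reason, still untested, is that irrigation carries gibberellin away before enough gets through the intact stone, while a dish holds it in place. Auxin powder may also encourage mold on wet paper that it would not in a mix that dries. If these stones were headed for pots, I would keep the acid and powder combinations and test them there.

But the practical uses the same dishes in the same cabinet, and the roots are harvested right there. Nothing is irrigated and nothing drains. The technician has already measured performance under the conditions of use, so a soil test would answer a question nobody has.

I will fit the usual binomial model to her counts, check that replicate dishes agree, and recommend gibberellic acid alone at her dose. To size the batch, I will divide the number of roots needed by the lower confidence limit for germination.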